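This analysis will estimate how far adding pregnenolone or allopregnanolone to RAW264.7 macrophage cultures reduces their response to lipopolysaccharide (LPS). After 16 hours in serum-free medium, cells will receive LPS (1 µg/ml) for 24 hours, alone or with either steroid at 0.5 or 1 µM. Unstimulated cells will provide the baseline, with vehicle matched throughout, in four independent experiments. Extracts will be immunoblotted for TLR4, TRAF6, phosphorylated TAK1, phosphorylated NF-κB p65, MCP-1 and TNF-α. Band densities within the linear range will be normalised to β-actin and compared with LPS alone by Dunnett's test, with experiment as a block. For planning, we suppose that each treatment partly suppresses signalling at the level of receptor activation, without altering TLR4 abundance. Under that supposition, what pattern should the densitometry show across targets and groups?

TNF-α and MCP-1 are secreted, so extracts capture only the cell-associated pool at 24 hours. That pool should still follow ongoing production, and all groups share the harvest time, so the direction of change remains interpretable.

LPS should raise phosphorylated TAK1, phosphorylated p65, MCP-1 and TNF-α. Both steroids should lower all four to between the LPS-only and unstimulated values, although 1 µM need not outperform 0.5 µM. TRAF6 should follow to the extent that LPS increases its abundance, but it signals through recruitment and ubiquitination, so a flat band would also fit. TLR4 should be similar with LPS alone and with either steroid at either dose.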